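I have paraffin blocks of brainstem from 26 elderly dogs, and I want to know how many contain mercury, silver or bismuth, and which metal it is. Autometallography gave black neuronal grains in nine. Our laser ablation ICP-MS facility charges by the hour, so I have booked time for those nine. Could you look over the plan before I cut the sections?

Map adjacent sections from all 26 dogs. The stain is more sensitive but develops only reactive inorganic deposits, whereas ablation measures any chemical form, so neither can screen for the other. Limited evidence from human locus ceruleus suggests that half or more of unstained cases contain metal, usually silver. Dogs may differ, so calculate that fraction among your seventeen.

Where both tests are positive, the maps only suggest what formed the grains. Pretreat another section with potassium cyanide, following cyanide safety procedures, and restain. Vanishing grains support silver, while surviving grains suggest mercury or bismuth.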